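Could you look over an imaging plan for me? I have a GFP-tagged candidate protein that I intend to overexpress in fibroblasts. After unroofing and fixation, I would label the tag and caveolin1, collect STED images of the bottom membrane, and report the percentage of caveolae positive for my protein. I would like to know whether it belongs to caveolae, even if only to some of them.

Unless nearly all caveolae are positive, that percentage won't settle it. In your preparation, tagged EHBP1, which does occupy caveolae, marks around one in five. At least one overexpressed dynamin2 mutant scores almost the same while being faint or absent there in correlative images. Here is what I would do.

1. Stain clathrin in a third channel, using Thermo Fisher MA1-065 at 1:2000, to see whether your candidate occupies clathrin sites.
2. Across several cells, individually score several hundred caveolae well separated from clathrin. An edge gap of 150 nm is a reasonable first try.
3. Apply identical scoring to same-sized patches without caveolae, just as distant from clathrin. This is your chance level.
4. If caveolae clearly exceed it, stain the endogenous protein and correlate STED with platinum replica electron microscopy. Otherwise, report that association was undetectable away from clathrin and remains undecided beside it.

Step 4 carries the claim, because it tests the native protein against visible caveolar structure. Keep calling yours a candidate until it passes.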